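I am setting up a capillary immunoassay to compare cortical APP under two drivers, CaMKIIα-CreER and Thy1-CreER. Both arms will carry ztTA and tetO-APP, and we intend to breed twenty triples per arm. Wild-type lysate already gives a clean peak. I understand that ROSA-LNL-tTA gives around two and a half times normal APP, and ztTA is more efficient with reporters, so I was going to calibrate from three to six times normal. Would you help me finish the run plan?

Move your calibration down to 0.5–4 times endogenous, because the best expectation for both ztTA arms is about 1, meaning no added APP. With these drivers and tetO-APP, ztTA can fail outright. You cannot scale up another converter's output by a reporter advantage, since a break at excision, tTA production or responder activation leaves nothing to scale. Using two drivers offers little insurance when both depend on the same converter.

1. Hold the large cohorts and start crosses with ROSA-LNL-tTA, which should give roughly two- to threefold total APP. Test any ztTA triples you already have alongside them.
2. For each combination, obtain about four induced and four uninduced heterozygous triples. Add similar numbers of nontransgenic, responder-only and converter-plus-responder controls.
3. Check tamoxifen tolerability, as deaths occur and rise with age. Induce at about eight weeks with 180 mg/kg intraperitoneally for five consecutive days, then take cortex two weeks afterward.
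4. Run the human-specific antibody 6E10 first, with a known positive lysate. A peak in that control and none in induced triples points to the mice rather than the instrument.
5. Run Y188 for total APP, confirming that both APP and GAPDH respond linearly at your loading. Calculate fold expression as the sample's APP/GAPDH peak-area ratio divided by the mean nontransgenic ratio.
6. Read leak from the uninduced triples themselves, because a Cre reporter can give a different answer.
7. Where human APP is missing, use PCR to check stop-cassette excision and RT-PCR to check tTA transcripts, or drop that converter. Expand only combinations that express enough for your purpose.

Nobody has established why ztTA fails here, and the evidence is too limited to exclude a colony problem. Your pilot will tell you whether your stock behaves differently.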